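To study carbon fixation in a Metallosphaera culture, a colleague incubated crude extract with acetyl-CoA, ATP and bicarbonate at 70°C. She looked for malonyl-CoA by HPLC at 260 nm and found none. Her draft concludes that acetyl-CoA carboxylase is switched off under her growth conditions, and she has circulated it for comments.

At 70°C in crude extract, malonyl-CoA may hydrolyze before it builds up, and the liberated malonate is invisible at 260 nm. She should repeat the reaction with [¹³C]bicarbonate and look first for [¹³C]malonate. Timed samples should be dried under nitrogen without hot acid, silylated with MTBSTFA and compared with a malonate standard by GC-MS. Label above natural abundance that rises with time and requires ATP and acetyl-CoA would overturn her conclusion. Hydrolysis remains unproven here, so she should also check whether added malonyl-CoA survives in the heated extract.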